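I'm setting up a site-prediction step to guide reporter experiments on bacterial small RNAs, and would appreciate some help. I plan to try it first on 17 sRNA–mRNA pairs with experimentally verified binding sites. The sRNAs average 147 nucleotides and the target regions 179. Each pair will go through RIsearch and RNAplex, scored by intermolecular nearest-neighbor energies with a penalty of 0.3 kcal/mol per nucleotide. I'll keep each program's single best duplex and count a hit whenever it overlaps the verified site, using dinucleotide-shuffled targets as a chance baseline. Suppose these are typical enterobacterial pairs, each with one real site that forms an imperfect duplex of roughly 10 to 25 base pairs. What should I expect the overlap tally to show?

Your scoring ignores the cost of opening each RNA's own structure. Sequences this long offer many competing duplexes, and a stretch buried in a hairpin can outscore a short, imperfect real site. The length penalty curbs sprawling duplexes but cannot recognise buried ones, so keeping only the best prediction will lose some true sites.

Expect a majority of hits with several misses, as a rough estimate 9 to 13 of 17, against perhaps 3 to 6 for shuffled targets. Both programs should miss largely the same pairs because their energy models are similar. Before designing reporter mutations, retain several candidates and rerank them with an accessibility-aware tool such as IntaRNA or RNAup.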